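A genome assembler is meant to rebuild a chromosome from fragments. Give it short, unpaired reads, though, and repeats longer than a read can drop out whole. Bacterial transfer RNA genes cluster in such repeats, so a nearly full-length draft can lack half of them, however deeply you sequence.

Capture selection is meant to find RNA switches, by tethering RNAs to a short strand and collecting those that a ligand releases. An RNA that folds over its docking site washes away, even if it is the best regulator. Both procedures lose particular members, and repeating them loses the same ones.

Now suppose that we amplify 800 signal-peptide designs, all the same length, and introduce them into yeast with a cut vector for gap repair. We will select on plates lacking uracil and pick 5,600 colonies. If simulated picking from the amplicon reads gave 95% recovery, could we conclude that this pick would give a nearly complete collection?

Repair, transformation and growth stand where assembly and tethering stood, and picking more colonies corresponds to sequencing deeper. Any designs that fare badly will leave us with fewer than promised. We have no repeat or fold to tell us which, so we must measure.

In bacterial cloning, even balanced, equal-length pools can become severely skewed, for unknown reasons. Amplicon forecasts may run about 10 to 45 percentage points high, and extra picking barely helps. In yeast this is only a suspicion. To settle it, scrape plates holding far more than 5,600 transformants, sequence the inserts with minimal amplification, and compare with the amplicon at equal read counts. Rerun the forecast on the transformant frequencies, and rebuild depleted designs as a smaller pool.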